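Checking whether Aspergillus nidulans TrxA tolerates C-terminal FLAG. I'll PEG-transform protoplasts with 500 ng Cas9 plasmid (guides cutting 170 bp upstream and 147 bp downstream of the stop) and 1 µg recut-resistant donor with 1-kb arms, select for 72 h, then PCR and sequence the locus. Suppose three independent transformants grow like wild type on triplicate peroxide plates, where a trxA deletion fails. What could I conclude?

Besides the tag, the transformants differ from wild type in having passed through protoplasting, selection and Cas9 cutting. Two guides offer more opportunity for off-target mutations or rearrangements, and sequencing the locus would not reveal distant changes. To mislead here, however, such a change would have to restore peroxide resistance to a strain with defective TrxA, and do so to wild-type level in three independent transformants. Incidental damage is much more likely to impair growth or do nothing, so this is not a credible explanation for the result.

A more relevant difference is that a primary transformant need not be genetically uniform. Protoplasts can contain several nuclei, and unedited nuclei in a heterokaryon could supply normal TrxA. Similarly, repair between the two cuts could restore the gene without the intended tag. The planned PCR and sequencing address both possibilities, since primers flanking the insertion would show an untagged product or mixed sequence. Enough wild-type nuclei to give full resistance in all three isolates would be unlikely to escape notice. Routine streaking from the uninucleate conidia before genotyping removes the concern.

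The comparison also has a limit of sensitivity. Cells may have more thioredoxin activity than a given peroxide dose demands, so a modest loss could leave growth unchanged. The failure of the deletion nevertheless shows that growth on these plates requires TrxA, and a severely disabled protein should be exposed.

Provided sequencing shows only the correct in-frame tagged allele, the reasonable conclusion is that TrxA tolerates C-terminal FLAG well enough to support wild-type peroxide resistance under the conditions tested. This does not establish identical kinetics or preservation of every interaction. An anti-FLAG blot would confirm that the tag is retained and detectable before the strains are used for other work.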